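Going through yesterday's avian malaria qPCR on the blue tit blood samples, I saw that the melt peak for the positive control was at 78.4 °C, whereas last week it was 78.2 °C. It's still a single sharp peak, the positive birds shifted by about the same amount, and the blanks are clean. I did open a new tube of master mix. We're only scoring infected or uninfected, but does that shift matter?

No, a 0.2 °C shift doesn't matter here, and you can score yesterday's plate as usual. It is within normal run-to-run variation, and the new master mix is a likely explanation, since small differences in salt or dye concentration nudge the melting temperature. Your control and positive birds moved together, the peak is still single and sharp, and the blanks are clean, so there is no reason to repeat anything.

Compare each bird's peak with the positive control on the same plate, allowing for the fact that parasite lineages can melt slightly differently. If your software calls positives using a fixed temperature window, check that none slipped just outside it. Note the new tube and its lot number in the run record, and carry on.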